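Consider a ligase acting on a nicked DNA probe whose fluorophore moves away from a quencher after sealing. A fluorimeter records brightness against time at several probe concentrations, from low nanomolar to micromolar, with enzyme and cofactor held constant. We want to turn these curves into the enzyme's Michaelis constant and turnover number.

Let nicked and sealed probe have calibration slopes a and b. With starting substrate S and product P, a prompt reporter gives F = a(S − P) + bP. Hence v = (dF/dt)/(b − a).

This requires brightness to keep pace with sealing. If the early signal captures only a fraction g(S) of the rate, then

apparent v = g(S) × Vmax × S/(Km + S).

Concentrated beacons can respond late, making g fall as S rises. These rates alone therefore cannot distinguish delay from substrate inhibition, and static standards need not recover g.

It follows that we should fit where g is near one. For Km around 100 nM, sample densely over 10–225 nM. Delay may begin around 300 nM, but that figure is weakly established, so inspect traces at 300, 600 and 1,200 nM and cut below any lag or decline.

Test a decline by gel with labelled, quencher-free DNA, where early v = fraction ligated × S/time. Only a decline there supports inhibition. Otherwise, fit the retained points with g = 1, accepting that kcat = Vmax/[E] is extrapolated.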